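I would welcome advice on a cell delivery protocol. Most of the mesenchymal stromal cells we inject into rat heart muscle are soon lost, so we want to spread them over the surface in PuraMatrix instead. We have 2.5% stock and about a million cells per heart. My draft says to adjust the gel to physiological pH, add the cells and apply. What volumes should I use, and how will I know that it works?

First, delete the pH adjustment. Base turns the peptide into compact aggregates and raises cell death within minutes. Breaking them up by sonication rescues the cells but yields a coat that is soon shed. Left alone, the mixture sits at pH 4–5, which these cells generally tolerate for an hour.

What needs controlling is final peptide concentration. Stay at 0.8–1.0%, since thinner gels hold poorly and 1.2% harms cells.

1. Sonicate the untreated stock to thin it.
2. For each heart, combine 26 µL with 14 µL of 30% sucrose.
3. Suspend the cells in 40 µL of Hanks' balanced salt solution.
4. Once the heart is exposed, mix the two gently and apply dropwise. This gives 80 µL at about 0.8%.

Beforehand, compare dead-cell staining with saline controls at 10 and 60 minutes across several concentrations. Discard any formulation if 20 µL runs down a vertical slide within five minutes. Because glass can mislead, finish by confirming that labeled cells remain on the heart an hour after chest closure.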